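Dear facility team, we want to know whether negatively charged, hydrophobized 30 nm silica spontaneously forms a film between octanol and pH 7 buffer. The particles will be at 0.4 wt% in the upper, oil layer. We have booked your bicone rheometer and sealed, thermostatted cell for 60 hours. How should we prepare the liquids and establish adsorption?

Evaporation is the usual concern over 60 hours, but the sealed cell covers that. More troublesome is that the probe senses a boundary together with its surroundings, so nearby material gets credited to the boundary. Microscopists meet this when a focus much deeper than a cell's membrane makes internal receptors count as surface ones.

Your nearby material would be sediment. Water entering octanol probably makes the silica aggregate and sink, so even particles that the interface repels can give an ever-rising modulus resembling film growth.

Presaturating the oil may make this worse. First stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, for 60 hours, matching our cell's material and oil depth. Track haze and supernatant concentration. If water promotes settling, use dried oil and interpret only the period before appreciable deposition. Test adsorption separately, by pendant drop tension against a particle-free blank.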